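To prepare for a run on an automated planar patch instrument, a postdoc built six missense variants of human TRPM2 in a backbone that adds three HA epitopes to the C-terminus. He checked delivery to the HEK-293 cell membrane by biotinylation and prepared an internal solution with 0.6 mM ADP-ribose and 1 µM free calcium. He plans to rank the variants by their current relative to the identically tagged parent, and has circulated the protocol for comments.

The parent construct needs rebuilding before any ranking is useful. A triple HA tail leaves human TRPM2 at the surface but strongly suppresses its currents, even with this generous internal solution. It also almost eliminates activation by H2O2. The likely cause is disturbance of the adjacent NUDT9H domain, which the human channel needs for gating. Sharing the tag across variants does not cancel the problem, because each ratio would have a small denominator, and further losses could disappear into leak.

He should end translation immediately after the first HA copy by introducing a stop codon in the parent and all six variants, then sequence each plasmid. With one copy, the parent regains most of its function.

His pilot plate should contain single-HA parent, untagged parent and mock-transfected cells. He should test 0.2 and 0.6 mM ADP-ribose at the same free calcium and calculate current density as peak current divided by cell capacitance. Few recordings support the rescue, so this pilot matters. He should also repeat the biotinylation, since surface detection is established only for the triple tag.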